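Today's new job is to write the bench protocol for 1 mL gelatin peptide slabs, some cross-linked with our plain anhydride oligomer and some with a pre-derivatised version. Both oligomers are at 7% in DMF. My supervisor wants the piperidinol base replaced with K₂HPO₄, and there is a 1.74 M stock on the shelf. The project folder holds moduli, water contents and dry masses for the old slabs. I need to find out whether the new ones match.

The arithmetic comes first. I want 15% peptide and 87 mM phosphate in the slab, so the aqueous half must hold 30% and 174 mM. The shelf stock is tenfold, which means one part to nine parts of 33.3% (w/v) peptide.

The bigger decision is the order. Phosphate this strong will turn the peptide solution white on contact, most likely through salting out. That is reversible, but oligomer would start linking the mixture while it was still uneven and leave me with a softer slab. This rules out our habit of vortexing everything at once. Could I slip the phosphate in at the end? I know of no direct test, but the solid would then have to dissolve in a setting gel. Nor will I trim the dose to avoid the whiteness, as protonated amines will not react.

My protocol will therefore read as follows.

1. Add 50 µL of 1.74 M K₂HPO₄ to 450 µL of 33.3% peptide, and expect a precipitate.
2. Mix hard for 30 s or more. Do not continue until the solution is entirely clear.
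3. Add 500 µL of oligomer as the final ingredient, and count time from this moment.
4. Vortex for 5 s and fill the slab mould immediately.

I will budget about three times our old gelation time, then get real handling and curing times from a rheometer sweep. I will also specify that K₃PO₄ must not be used, because premixing does not prevent weak gels with that salt.

There is little evidence across formulations, so each oligomer gets its own fresh organic-base control. After washing, I will record swollen storage modulus, water content and salt-corrected dry mass. I expect a broad match, although the derivatised oligomer may give less dry mass. The worksheet needs a box confirming that the premix cleared, since that is the first thing to check after a weak slab.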